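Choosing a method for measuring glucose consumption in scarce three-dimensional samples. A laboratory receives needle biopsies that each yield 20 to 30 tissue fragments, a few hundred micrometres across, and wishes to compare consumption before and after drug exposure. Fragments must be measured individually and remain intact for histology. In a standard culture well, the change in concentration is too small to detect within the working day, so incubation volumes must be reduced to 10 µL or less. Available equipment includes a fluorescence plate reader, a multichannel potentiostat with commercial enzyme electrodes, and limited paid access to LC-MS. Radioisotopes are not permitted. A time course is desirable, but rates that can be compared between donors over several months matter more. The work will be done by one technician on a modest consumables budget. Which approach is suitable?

I would incubate fragments individually in microdrops and assay the spent medium enzymatically on the plate reader. Fresh standards on every plate make rates comparable over months, whereas enzyme electrodes drift and consume glucose themselves. In a few unstirred microlitres, the hydrogen peroxide that oxidase electrodes make and detect can also accumulate, so a calibration made under flow may underestimate consumption.

- Let fragments recover for an hour, rinse, and place each in 5 µL of serum-free medium with about 2 mM glucose, in a sealed, humidified Terasaki plate. Avoid oil overlays with lipophilic drugs, which partition into them.
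- Pilot incubations of 1, 2 and 4 hours, aiming for 15 to 30% depletion. Reduce the volume if needed.
- Measure baseline, then transfer to fresh drops containing drug or vehicle. Further transfers give a coarse time course.
- Dilute 2 µL of medium 50-fold and assay duplicates with a glucose oxidase/Amplex Red kit. If the drug interferes in spiked standards, use hexokinase/G6PDH with NADPH fluorescence.
- Include tissue-free drops, mock-transferred to capture carryover and evaporation, plus a frozen quality-control aliquot on every plate.

Calculate consumption as the concentration difference from the blanks, multiplied by volume and divided by time. Normalise to photographed fragment volume, check viability histologically, and compare after/before ratios against vehicle, with donors as the replicates.

If depletion remains too small, measure lactate as a glycolytic proxy, since it rises from almost zero. Reserve LC-MS for validating a few samples.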